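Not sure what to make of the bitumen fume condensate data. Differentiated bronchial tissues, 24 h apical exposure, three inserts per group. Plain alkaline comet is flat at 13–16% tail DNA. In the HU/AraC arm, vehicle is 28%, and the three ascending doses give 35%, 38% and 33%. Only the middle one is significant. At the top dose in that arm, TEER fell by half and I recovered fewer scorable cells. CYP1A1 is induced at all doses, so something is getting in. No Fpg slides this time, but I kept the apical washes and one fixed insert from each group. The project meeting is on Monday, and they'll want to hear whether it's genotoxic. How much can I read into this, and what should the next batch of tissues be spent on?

I'd call this equivocal. On Monday, say that the condensate caused no detectable direct strand breakage, with a possible increase under repair inhibition that needs confirming.

That pattern fits bulky PAH adducts, but it rests on 5 to 10 points over a high background, with three inserts per group. The top dose looks toxic, so its dip neither supports nor rules out an effect. CYP1A1 induction shows Ah receptor activation, which does not establish DNA damage.

The inhibitors alone roughly double your background, and the standard 1 mM HU with 10 µM AraC can be too strong for differentiated bronchial tissue. The best level may vary by donor, so spend a few tissues titrating down, centring on 0.25 mM and 2.5 µM in the basal medium for the full 24 h. If you are already that low, try a final 2 to 4 h pulse. Test each condition with vehicle and apical benzo[a]pyrene at about 0.57 µg/cm². Use whichever separates them best for a repeat with five or six inserts per group, three doses bracketing the middle one and staying below the old top, and benzo[a]pyrene as the positive control. Keep a small plain arm and make Fpg slides from those suspensions to cover oxidative damage.

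Before the meeting, measure LDH in the washes if they were refrigerated, as freezing can reduce activity. Send the fixed inserts for H&E, cleaved caspase-3 and gamma-H2AX, treating single inserts as descriptive.

A reproducible, dose-related increase without toxicity would justify a positive call, ideally confirmed in a second donor. If it stays borderline, move to DNA adduct measurement.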